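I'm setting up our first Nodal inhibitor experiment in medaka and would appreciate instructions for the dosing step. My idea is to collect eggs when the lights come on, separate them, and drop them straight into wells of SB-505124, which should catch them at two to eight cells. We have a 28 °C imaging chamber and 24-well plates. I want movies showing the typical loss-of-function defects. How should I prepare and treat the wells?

At two to eight cells, your embryos would meet the drug during cleavage. That suits zebrafish, but medaka exposed before the blastula stage can disintegrate, so you could lose the morning's whole collection. Nobody knows why, and what little evidence exists comes from the Cab strain. Your movies don't require taking that chance.

Fill the wells with drug-free medium containing 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. Hold the separated eggs in it at 28 °C until they reach blastula, stage 11. Only then bring SB-505124 to 7.5 µM, giving control siblings an equal amount of solvent. Take a frame every 5 minutes between 8 and 45 hours after fertilization. At late segmentation, look for missing somites, severe central nervous system defects and, often, cyclopia.

Any signaling before stage 11 will escape treatment. If that ever matters to you, test both start times on a few siblings with solvent controls. For now, collect at lights-on and keep the drug out until blastula.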